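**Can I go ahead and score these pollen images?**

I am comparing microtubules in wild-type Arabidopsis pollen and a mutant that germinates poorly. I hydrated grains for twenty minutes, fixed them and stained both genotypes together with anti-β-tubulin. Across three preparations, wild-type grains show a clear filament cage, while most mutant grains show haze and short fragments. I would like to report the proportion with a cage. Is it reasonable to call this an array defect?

**Best answer**

Yes. Define what counts as a cage, code the image files and score complete z-stacks taken with identical settings. Calculate the proportion for each preparation and compare genotypes using preparations as replicates. Include a no-primary-antibody control, and check viability and antibody penetration in the mutant, as you would for any pollen staining.

Haze in Arabidopsis grains is misleading when it comes from fluorescently tagged tubulin. Those fusions stay largely diffuse even when arrays are present, including pollen isoforms expressed from native promoters in their own mutants. EB1 fusions fail as well. Live work therefore calls for a moderately expressed, N-terminally tagged MAP4 microtubule-binding domain driven by LAT52. Labs report mixed results with live markers, so check any you later adopt against staining.

You detected endogenous tubulin with an antibody, so no fusion protein is involved, and your wild type shows that the procedure reveals cages. If the routine controls hold, report an array defect at twenty minutes of hydration. Whether that defect causes the poor germination is a separate question.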